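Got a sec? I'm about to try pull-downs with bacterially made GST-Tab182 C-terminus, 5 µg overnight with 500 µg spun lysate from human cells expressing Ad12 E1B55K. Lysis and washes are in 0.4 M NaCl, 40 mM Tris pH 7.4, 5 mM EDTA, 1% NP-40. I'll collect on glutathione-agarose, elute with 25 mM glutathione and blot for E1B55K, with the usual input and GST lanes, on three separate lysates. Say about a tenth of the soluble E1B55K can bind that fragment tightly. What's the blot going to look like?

Let me work through the amounts. A tenth of the E1B55K in 500 µg of lysate equals what is in 50 µg, which should be easy to blot if the input is detectable. Five micrograms of fusion is roughly 50–100 pmol, depending on its size. If E1B55K were around 0.1% of lysate protein, the binding-competent portion would be roughly 1 pmol, so the bait should be in ample excess even if much of it is truncated or misfolded.

I wonder about the 0.4 M salt, since it can strip weak electrostatic interactions during washing. But you're supposing tight binding, and an overnight incubation gives it time to form. I'd expect some loss, though nearly all of the complex would have to dissociate to erase the band. The salt and NP-40 should also help keep the GST lane clean.

Then there's elution. Glutathione at 25 mM is plenty, provided the solution is adjusted to about pH 8, because the free acid can overwhelm a weak buffer. It releases the fusion together with its partner, so the interaction needn't be broken. A Ponceau stain will show whether the bait came off.

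I expect a clear E1B55K band at about 55 kDa in the GST-Tab182 lane, level with the input band, and little or nothing with GST alone, in all three lysates. If you load the whole eluate, it should be at most about as strong as a 10% input lane (50 µg), or twice a 5% input, and realistically somewhat weaker after handling losses. Loading only part of the eluate will reduce it proportionately. The unbound fraction would look almost unchanged, since about 90% of the E1B55K stays there.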